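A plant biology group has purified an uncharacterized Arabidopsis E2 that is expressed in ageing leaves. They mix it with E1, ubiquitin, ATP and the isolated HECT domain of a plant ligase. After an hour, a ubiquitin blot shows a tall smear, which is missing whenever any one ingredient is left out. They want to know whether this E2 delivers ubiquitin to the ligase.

Start from what makes the signal. Normally, ubiquitin moves from E1 to the E2's cysteine, then to the HECT cysteine, and finally onto lysines. The blot records the end products without recording their route.

Adding an E2 supplies both a reactive cysteine and a protein that can bind other components. Omitting it removes both, so a blank lane is expected whichever one mattered. A truncated HECT ligase can indeed make chains that depend on an E2-like protein incapable of carrying ubiquitin. The evidence is limited to one tagged HUWE1 construct, and the mechanism is unknown, so you must test your own ligase.

It follows that you need to observe the intermediate, then remove the chemistry while keeping the protein.

1. Incubate 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in magnesium-containing buffer for up to ten minutes at room temperature, without ligase or partners. A thioester runs about 8.5 kDa above the E2 on a nonreducing gel and vanishes on reduction.
2. Replace the catalytic cysteine with alanine, because serine can still accept ubiquitin. Purify this mutant identically, and confirm that it folds but cannot charge.
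3. Compare equal concentrations of mutant and wild type, beside reactions missing E1, E2, ligase or ATP. Blot reduced samples for ubiquitin.
4. If possible, repeat with a compatible RING ligase, which depends on the E2's own chemistry.

Infer transfer only if the thioester forms and the smear needs the cysteine. A smear with the mutant leaves the question open, so try shorter reactions, less protein or full-length ligase, or follow discharge of purified, charged E2 onto the ligase without E1.

If the E2 resembles Ubc13, its variant partner can change the products. Run ligase reactions with and without that partner, and seek monoubiquitination and free chains before calling it inactive.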